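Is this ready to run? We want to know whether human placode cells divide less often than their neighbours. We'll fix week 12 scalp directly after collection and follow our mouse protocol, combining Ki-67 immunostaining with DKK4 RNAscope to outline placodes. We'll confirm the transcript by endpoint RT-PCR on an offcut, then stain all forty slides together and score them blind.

Your boundary between the two cell populations comes from another species, and your check on it uses a far more sensitive kind of readout. Markers don't always survive a change of species, and amplification can conceal that by making a convincing band from very little RNA.

So you could pass the PCR check, spend forty slides and have no outlines, with placode cells scored as ordinary epidermis. That is what I'd expect with DKK4. Uncultured human fetal placodes show only background staining for it, although they express other WNT targets. The cause isn't known.

Make two changes first. Outline the placodes with EDAR or FGF20, trying the combination with Ki-67 on a few slides. Then, if you still want to report on DKK4, prepare for a negative by keeping some skin unfixed. About 20 hours of culture with 250 ng/mL WNT3A and 500 ng/mL RSPO2 induces it well above the faint signal in vehicle-treated pieces. If those stimulated explants stain, a blank in native placodes means below detection. If they don't, troubleshoot the probe and stimulation before saying anything about DKK4.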